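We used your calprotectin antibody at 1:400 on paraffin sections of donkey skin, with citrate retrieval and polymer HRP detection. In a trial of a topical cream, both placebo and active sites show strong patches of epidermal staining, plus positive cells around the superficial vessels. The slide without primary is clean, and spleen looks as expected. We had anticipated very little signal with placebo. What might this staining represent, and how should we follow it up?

This is probably real calprotectin. Keratinocytes strongly induce S100A8/A9 when irritated, and the perivascular cells are likely to be neutrophils and recently recruited monocytes. Since both arms stain, I would first suspect shared site preparation, such as shaving, clipping, scrubbing or dressings, followed by the cream base. Your clean control argues against detection background or melanin, though it cannot exclude nonspecific binding by the primary.

I would follow up in this order:

- Examine an adjacent H&E section. Thickening, parakeratosis or neutrophils matching the patches would support a real response. If sites were shaved and scrubbed, also look for microscopic ulcers, which could mask the cream's epidermal effects. In horses these can persist for days in normal-looking skin, though donkeys may differ.
- Stain untouched donkey skin from the same body region in the same run. Normal epidermis should be largely negative, although follicles may stain.
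- Include a matched isotype or nonimmune IgG control at the same concentration. If this or untouched epidermis stains strongly, improve the blocking and try 1:800 and 1:1600 alongside spleen.
- If doubt remains, confirm with an independent antibody or S100A8/A9 qPCR.

In the next trial, compare untouched, prepared-only and placebo sites to separate handling from vehicle effects. Gentle clipping several days ahead, without shaving, should reduce irritation.

Active versus placebo remains the right comparison. Score the sections blind, recording the percentage of epidermal length stained separately from perivascular cell counts, since strong chromogen staining saturates and can hide differences in intensity.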